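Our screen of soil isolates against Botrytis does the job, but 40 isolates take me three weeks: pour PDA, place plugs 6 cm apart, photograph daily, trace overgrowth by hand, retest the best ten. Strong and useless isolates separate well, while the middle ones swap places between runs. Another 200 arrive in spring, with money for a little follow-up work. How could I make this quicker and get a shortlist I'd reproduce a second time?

I'd switch to a quick elimination round followed by a properly replicated retest. Your middle isolates probably differ by less than the variation between runs, so sort them into classes and stop trying to rank them.

First, run one plate per isolate in batches of about 50. Put plugs 3 cm apart on 60 mm dishes, which brings contact forward, and score once on a 1 to 5 overgrowth scale against reference photographs. Choose the day, probably between 5 and 7, by piloting ten isolates you already know. Keep agar volume, plug size, culture age and temperature fixed, and include the same strong, middling and useless controls in every batch. All 200 should take about a month.

Then retest the best 30 to 40 with three plates each in two independent runs, coded and shuffled. Scan these once, measure them with an ImageJ macro, and keep those that beat the middling control both times. If the small dishes blur your known differences, stay with 90 mm and keep the single reading.

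Spend the money testing the final ten on detached leaves or fruit of your crop, applying the antagonist a day before about 100,000 Botrytis conidia per mL and measuring lesions after three or four days. Plate rankings often predict plant protection poorly, so include a couple of middling isolates too.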